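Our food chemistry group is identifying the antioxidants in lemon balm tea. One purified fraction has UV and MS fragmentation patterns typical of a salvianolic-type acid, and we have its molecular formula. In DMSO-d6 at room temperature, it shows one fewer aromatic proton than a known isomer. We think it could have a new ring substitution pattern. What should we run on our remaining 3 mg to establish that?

The usual approach is to confirm the proton count by HSQC under the same conditions, but a broadened C–H group can escape both experiments. Acids like yours can hide aromatic and oxymethine resonances while the other lines remain narrow. Your extra substituent might therefore be an unseen hydrogen.

Keep the existing spectrum as a reference and treat its count as a floor. Check for unmatched meta couplings, and see how many hydrogens in the formula are left after deducting visible C–H and exchangeable protons. Unless everything is independently accounted for, pipette a few microlitres of D2O into the tube, acquire again and recount. Even a low, wide peak that was absent before belongs in the total.

For any carbons or correlations still unaccounted for, heat the sample to around 328 K and record HSQC and HMBC. Move to acetone-d6 or methanol-d4 if necessary.

Experience with this remedy covers only a few related acids, so an unchanged spectrum does not prove novelty. Claim a new pattern only once the formula and all the splittings are explained.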